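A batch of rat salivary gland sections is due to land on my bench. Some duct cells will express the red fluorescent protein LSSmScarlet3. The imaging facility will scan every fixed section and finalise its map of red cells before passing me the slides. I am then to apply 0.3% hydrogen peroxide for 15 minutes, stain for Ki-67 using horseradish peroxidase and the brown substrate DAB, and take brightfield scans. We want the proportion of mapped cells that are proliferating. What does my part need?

These data come from two pictures of each section. Fluorescence says which cells carry the reporter, and a brown deposit says which nuclei contain Ki-67. The deposit forms wherever peroxidase is active, including the tissue's own enzymes, which is why I need a peroxide block.

That block is a concern when fluorescence has to be read afterwards. In purified protein solutions, 0.3% peroxide for 15 minutes wipes out the LSSmScarlet3 signal. The extent in fixed glands remains uncertain, so a protocol with red imaging at the end would call for a comparison against buffer.

My slides, however, will arrive with their red maps finished. Nothing I do can change those files, and I will only collect transmitted light. Whether the protein stays bright makes no difference to the answer, so I need no survival test. My steps are these.

1. I will match each slide to its map and rinse it in phosphate-buffered saline.
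2. I will carry out the antigen retrieval that the antibody requires.
3. I will apply 0.3% peroxide for 15 minutes at room temperature and wash, to suppress brown background from tissue enzymes.
4. I will block with serum and add the Ki-67 antibody, leaving it off the usual negative control section.
5. I will wash, apply the peroxidase-linked secondary, and wash again.
6. I will develop all slides in DAB for the same time, rinse, counterstain lightly, and mount.
7. I will scan in brightfield and align each scan to its map using ducts and section edges.
8. For each animal, I will divide the number of mapped cells with brown nuclei by the total number of mapped cells scored.

I will book the brightfield scanner and run the standard block as written.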